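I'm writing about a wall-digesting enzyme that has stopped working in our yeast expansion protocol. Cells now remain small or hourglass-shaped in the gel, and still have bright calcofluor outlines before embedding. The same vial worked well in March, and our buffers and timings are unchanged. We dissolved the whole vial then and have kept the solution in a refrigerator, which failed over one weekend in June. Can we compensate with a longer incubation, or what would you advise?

I'd replace the enzyme rather than extend the incubation. Months in solution and a warm weekend have very likely destroyed most of its activity. The bright calcofluor outlines show that the wall is still there, and the shapes fit: intact walls keep cells small, while partly digested ones let them swell unevenly. A longer incubation might help if some activity remains, but digestion tends to be patchy, and it gives proteases or microbial contaminants more time to damage your targets.

To confirm it, split one batch of fixed cells between the old solution, fresh or borrowed enzyme at your usual concentration, and buffer alone. Sample at 15, 30 and 60 minutes and image calcofluor with identical settings. Choose the shortest time at which nearly all cells lose their outline, bearing in mind that bud scars and septa can stay bright. If fresh enzyme also fails, remake the buffer, including any reducing agent, and check that the cultures are in log phase, since stationary cells have much tougher walls.

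If you must run something before a replacement arrives, try three to five times the usual amount for up to twice as long, and embed only if the outlines disappear. Discard the solution if it has become cloudy or smells. Precious samples are better kept fixed in buffer at 4 °C for a few days. I wouldn't take measurements from the affected gels, because the cells haven't expanded with them.

When the new vial comes, keep most of it as dry powder, cold and desiccated, and let it reach room temperature before opening. Dissolve a small portion and freeze single-use aliquots at −20 °C, or as the supplier directs. Match the dose by activity units, since grades and lots differ, and mix before pipetting, as some preparations settle. Noting the clearing time when it's new will let you spot any decline before it costs you a prep.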